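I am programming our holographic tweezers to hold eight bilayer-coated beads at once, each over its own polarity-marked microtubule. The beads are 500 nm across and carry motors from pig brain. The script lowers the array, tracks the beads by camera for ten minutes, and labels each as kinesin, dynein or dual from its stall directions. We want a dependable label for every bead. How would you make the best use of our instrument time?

Break the ten minutes into short visits, and release the beads to tumble between visits. Each trap in your array presents only a small patch of its bead to the track. Bound motors and the coverslip probably restrain rotation, so a dual bead can pull one way throughout a recording. Eight traps give you more beads, but still only one orientation of each.

Program this cycle:

1. Lower the array and allow roughly 45 seconds for activity. Save the directions of several stalls per bead as one visit.
2. Withdraw all beads from the microtubules and the glass.
3. Blank the traps briefly while the camera keeps tracking. Space the beads widely, or release them in turn, so identities cannot be swapped.
4. Recapture each bead and deliver it to its previous microtubule. Drop any whose identity is uncertain.
5. Loop, assigning "dual" as soon as a bead has clear stalls toward each end.

For the remaining beads, base the stopping rule on active visits, n. Take p as the plus-ward proportion among one-way first visits, and continue until pⁿ + (1−p)ⁿ < 0.05. That means six visits for p = 0.5 or fourteen for p = 0.2. Label beads lost earlier as unresolved.

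This rule assumes comparable beads and independent orientations, which need checking on your instrument. Have the script compare the fraction reversing on visit two with 2p(1−p), the expectation if all are dual. Single-motor populations should give zero. Stay with one bead size, since larger ones can switch more readily unaided.

Finally, run a chamber with ciliobrevin to inhibit dynein. If minus-moving beads also carry kinesin, motion should become mostly plus-ward while the motile fraction holds. If any inhibitor arrests beads, try drawing them off with the trap. A bead fastened to the microtubule cannot reveal whether its other motor is present.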